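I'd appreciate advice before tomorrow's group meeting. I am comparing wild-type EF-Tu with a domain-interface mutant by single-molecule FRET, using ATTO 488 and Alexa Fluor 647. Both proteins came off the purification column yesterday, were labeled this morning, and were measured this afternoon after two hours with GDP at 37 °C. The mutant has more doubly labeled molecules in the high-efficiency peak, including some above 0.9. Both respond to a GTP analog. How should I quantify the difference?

Fit the open and compact peaks identically for both proteins, and compare the compact areas as fractions of the total. Include the bursts above 0.9, since the compact peak's tail extends there. A spurious population at 0.9–1 is a concern when labeled EF-Tu has been through a freezer, but yours was labeled and measured on the same day. You can therefore use the ordinary reading, that the mutant is more often compact with GDP. Present it as preliminary until you have at least three measurements from two purifications.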